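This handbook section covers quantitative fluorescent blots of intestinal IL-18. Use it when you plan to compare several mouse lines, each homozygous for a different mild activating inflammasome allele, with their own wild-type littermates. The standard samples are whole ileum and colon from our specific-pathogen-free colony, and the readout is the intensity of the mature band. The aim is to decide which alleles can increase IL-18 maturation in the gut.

1. Record an unchanged band as "no detectable effect under this housing." Colonized NLRC4 V341A homozygotes can match their littermates in whole gut despite showing a mature IL-18 excess when germ-free. Other alleles could be missed too.
2. Always assay serum, and blot colonic epithelium beside whole tissue for both forms. Serum and epithelial precursor can differ when the whole-tissue mature band does not.
3. Shortlist lines that differ only in serum or precursor. Rederive them only if gut maturation is decisive, because the work takes months and alleles needing microbial priming could lose their phenotype.
4. Have the gnotobiotic facility transfer heterozygous embryos to germ-free fosters and intercross the offspring in positive-pressure isolators. Removing microbes can nearly abolish wild-type intestinal IL-18, which littermate matching cannot do.
5. Compare age- and sex-matched littermates of both genotypes in both housings. Quantify mature IL-18 by immunoassay per tissue weight, and blot one mouse per lane to confirm cleavage individually.
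6. Score each allele separately for each housing. Since a germ-free excess does not establish a colonized one, enter a positive only for the condition that showed it.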